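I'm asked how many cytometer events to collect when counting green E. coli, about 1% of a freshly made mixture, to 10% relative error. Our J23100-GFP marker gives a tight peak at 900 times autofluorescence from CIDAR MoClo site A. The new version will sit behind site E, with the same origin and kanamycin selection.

A short promoter is getting a new upstream neighbour. That can change its strength, probably because polymerase touches DNA outside the annotated part. Here the four-base scar changes, and J23100 is about twelvefold weaker behind E than A. If I needed the original level, I'd keep A or screen random 36-base spacers, since designed ones are unreliable.

To spoil a count, though, the drop must push green cells into the negative gate. I expect 1 + 899/12, or about 75 times autofluorescence, which is nowhere near it.

So I'll build it as drawn and use ordinary counting statistics. A 10% relative standard error needs 100 positives, which means 10,000 cell events per sample.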